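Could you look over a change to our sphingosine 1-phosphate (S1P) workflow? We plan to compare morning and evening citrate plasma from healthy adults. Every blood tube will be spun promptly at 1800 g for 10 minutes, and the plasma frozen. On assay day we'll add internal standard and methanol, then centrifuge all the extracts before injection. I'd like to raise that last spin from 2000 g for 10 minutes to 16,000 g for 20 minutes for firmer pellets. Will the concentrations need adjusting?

No adjustment is needed. Spin settings matter when plasma is being separated from blood cells. At that stage, leftover platelets raise S1P, and a long, hard spin can read slightly above a moderate one, though not in every lab.

Your faster spin comes after methanol extraction, when it simply pellets precipitated protein. The plasma itself will have been prepared identically for both times of day. Spin the extracts at 16,000 g, transfer the supernatants to vials, and quantify against your internal standard and calibration curve as usual.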